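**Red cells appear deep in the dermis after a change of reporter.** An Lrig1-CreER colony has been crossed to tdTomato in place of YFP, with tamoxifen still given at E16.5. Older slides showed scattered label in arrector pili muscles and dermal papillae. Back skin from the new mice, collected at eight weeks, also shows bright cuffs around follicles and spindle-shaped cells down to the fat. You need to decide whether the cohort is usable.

**Likely cause.** A more sensitive reporter has probably turned sparse labelling into efficient labelling. Abundant dermal sheath cells, reticular fibroblasts and a few Sca1+ cells in the adipocyte layer belong to that pattern. Discarding mice for reticular signal would remove your best-induced animals.

**What to do.** Examine uninduced mice from the new cross, since these provide the test for leakiness. Then measure efficiency in an induced litter by finding the proportion of PDGFRα+ cells that are red in each compartment of each mouse. Tally the follicular cuffs apart from cells between follicles, and adipocytes apart from stroma. Compare skin at the same hair cycle stage. Check deep cells with Sca1, because adult skin lacks Dlk1 protein and CD26 is no longer specific to papillary cells.

**Decision.** Keep the cohort if uninduced skin is essentially clean, but stop describing the label as exclusive to upper dermis. Add an E16.5 Dlk1-CreER trace if you must distinguish lineages. No reliable normal range exists for reticular labelling, so establish one in your untreated mice.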